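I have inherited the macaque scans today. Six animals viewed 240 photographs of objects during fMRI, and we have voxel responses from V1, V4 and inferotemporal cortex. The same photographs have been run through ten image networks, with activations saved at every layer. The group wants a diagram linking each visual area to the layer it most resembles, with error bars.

These data arise as brain and network each extract features from the photographs, only some of them shared. Ridge regression can discount a layer's unshared features, whereas representational similarity analysis, which compares stimulus-pair dissimilarities, penalizes them. Each could reliably choose a different layer, and bootstrapping one would never tell me.

I'll run both, correlate their chosen depths across network-area pairs, and compare that with each metric's agreement between halves of the animals. Much lower between-metric agreement means metric dependence. My diagram will claim only what both support, perhaps just the areas' order.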